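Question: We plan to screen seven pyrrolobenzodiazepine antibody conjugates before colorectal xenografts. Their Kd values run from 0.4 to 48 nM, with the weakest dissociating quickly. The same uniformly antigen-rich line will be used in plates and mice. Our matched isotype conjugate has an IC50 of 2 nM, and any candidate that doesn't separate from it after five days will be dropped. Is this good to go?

Best answer: People will ask whether your cells express enough antigen, but your choice of line covers that. My concern is that candidates must outdo a control that is far from inert. If the control already drives the readout toward its limit, specific and nonspecific treatments look alike. Something similar happens when potassium salts are used to protect cells from amoebae: concentrated control salts protect too, possibly osmotically, disguising potassium's selectivity.

Your isotype kills half the cells at a concentration where the 48 nM binder fills roughly 4% of its sites. That is probably why binders like it can show no advantage in culture. They can still win in mice, where tight binders tend to be trapped near vessels and cleared faster. Few antibodies support this, but you could be throwing away your best candidate.

Keep the viability curves as description only. Promote whatever internalizes and still binds specifically after conjugation. Dose mice equimolarly, with an isotype arm, at perhaps 4.5, 1.5 and 0.5 mg/kg, because high doses hide differences. Measure circulating antibody for at least three weeks, watch for regrowth for six to seven, and pick on tolerability and sustained control at low doses.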